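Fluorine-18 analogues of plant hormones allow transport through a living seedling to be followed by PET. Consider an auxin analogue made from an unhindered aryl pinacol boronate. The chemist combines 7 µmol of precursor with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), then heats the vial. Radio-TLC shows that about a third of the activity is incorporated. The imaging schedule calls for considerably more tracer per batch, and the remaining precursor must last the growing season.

Change the order of addition before spending more precursor. Dissolve the dried fluoride in 200 µL n-butanol, add 7 µmol of copper complex in 100 µL DMA, and stir for 5 minutes at room temperature. Only then add the boronate in 300 µL DMA and heat at 110 °C for 10–15 minutes. At low loading this can roughly double conversion, possibly because a copper–fluoride complex forms first. Combining everything at once can therefore exaggerate the precursor requirement. The evidence is narrow, so compare replicate labelings with and without the stir.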